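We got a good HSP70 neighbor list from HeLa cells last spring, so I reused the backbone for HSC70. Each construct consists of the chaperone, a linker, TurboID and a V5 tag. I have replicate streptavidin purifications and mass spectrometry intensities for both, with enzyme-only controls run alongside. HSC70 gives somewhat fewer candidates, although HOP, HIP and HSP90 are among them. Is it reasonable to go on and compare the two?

It is reasonable, and the standard analysis applies. A design that suits HSP70 can fail for HSC70 when partners are trapped through a fused wild-type ubiquitin. Its lysine 48 probably promotes destruction of the catch, which is why such baits should carry K48R. Your fusions label neighbors with biotin and contain no ubiquitin, so there is nothing to mutate.

Begin by checking that expression, localization and overall biotinylation are similar for the two baits. Normalize the intensities, treat missing values consistently, and test each bait against the enzyme-only samples with the false discovery rate set to 5%. For proteins that pass with either bait, test HSC70 directly against HSP70, since making one list and narrowly missing the other is weak evidence of a difference.

Recovering the familiar co-chaperones suggests that your HSC70 fusion works, and a modestly shorter list is no reason to reclone. Follow up differences that persist in independent experiments, and describe them as differences in proximity until a binding assay supports more.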